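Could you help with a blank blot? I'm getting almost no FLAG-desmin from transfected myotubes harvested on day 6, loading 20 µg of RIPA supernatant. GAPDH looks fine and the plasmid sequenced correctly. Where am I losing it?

It's probably in the pellet, since assembled desmin dissolves poorly in RIPA while GAPDH extracts easily.

- Heat the pellet in Laemmli buffer at 95°C for five minutes, sonicate, and run equivalent fractions of pellet and supernatant. If it's gone, lyse a fresh well directly in SDS buffer. For stubborn material, use 8 M urea without heating.
- If both fractions are blank, expression may be low or fading. Compare days 2 and 6, and stain a well for FLAG. Few positive cells early means transfection needs optimizing, while later loss calls for an earlier harvest or stable pool.
- Include a known FLAG-positive lysate to check detection.

Reprobing your existing membrane for desmin is a quick first check, as weak endogenous signal in well-fused cultures points to extraction.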